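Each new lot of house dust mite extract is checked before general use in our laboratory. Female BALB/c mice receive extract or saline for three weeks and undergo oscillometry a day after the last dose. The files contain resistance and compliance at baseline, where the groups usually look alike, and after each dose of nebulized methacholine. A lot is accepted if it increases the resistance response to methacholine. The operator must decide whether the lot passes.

1. Identify the endpoint, because it determines the maneuver. When the question concerns baseline compliance, oscillometry can miss a loss of about a third that appears in full-range loops from degassed lungs. Acceptance here depends on the methacholine response, which oscillometry measures well, so use the ordinary analysis. A degassed loop does not measure hyperresponsiveness and is unnecessary.
2. Discard readings affected by leaks or spontaneous breaths, since the model fit assumes a sealed, passive system.
3. Take the peak valid resistance at each dose for each mouse. Applying one rule throughout keeps the groups comparable.
4. Compare the dose–response curves with a repeated-measures or mixed model, because readings from one animal are related.
5. Pass the lot if the exposed group responds clearly more strongly than the controls. Similar starting values are no obstacle, as hyperresponsive airways can look ordinary until challenged.
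6. Log the outcome as methacholine responsiveness measured by oscillometry, so that later users know exactly what was tested.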